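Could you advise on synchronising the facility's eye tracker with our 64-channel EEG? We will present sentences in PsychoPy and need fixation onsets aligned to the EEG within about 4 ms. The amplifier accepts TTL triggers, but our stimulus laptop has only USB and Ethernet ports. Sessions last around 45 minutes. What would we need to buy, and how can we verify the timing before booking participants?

Buy a USB TTL interface, such as the Black Box ToolKit USB TTL Module or a LabJack U3, plus a cable for your amplifier and a compatible photodiode. Budget a few hundred pounds or dollars. First confirm that the tracker runs at 500 Hz or more, since at 250 Hz one sample spans your whole tolerance.

If the tracker accepts TTL, split each trigger to both systems so that USB delays affect them equally. Otherwise, send an Ethernet message alongside each pulse, scheduling both with PsychoPy's win.callOnFlip. Record EEG at 1000 Hz and send 10 ms coded pulses on every trial and at both ends of the session. The EYE-EEG toolbox for EEGLAB can then align the recordings and correct clock drift.

To verify, run a full 45 minutes on a colleague. Residual trigger errors should stay within about one tracker sample, with no trend. Then cross-correlate horizontal gaze with horizontal EOG in EYE-EEG, which reveals delays that triggers miss. The peak should be within a sample or two of zero, both early and late. Use the photodiode to measure display lag separately.

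You can subtract a constant offset. If jitter persists, ask about the tracker's analogue output, which can feed gaze into the amplifier's auxiliary inputs.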